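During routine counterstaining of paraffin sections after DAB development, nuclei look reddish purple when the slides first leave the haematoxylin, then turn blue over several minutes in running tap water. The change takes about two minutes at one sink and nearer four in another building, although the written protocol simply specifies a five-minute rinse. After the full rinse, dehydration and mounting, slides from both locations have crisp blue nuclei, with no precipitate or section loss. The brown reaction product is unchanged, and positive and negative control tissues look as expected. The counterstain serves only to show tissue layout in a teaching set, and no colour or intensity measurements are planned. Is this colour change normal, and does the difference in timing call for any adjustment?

Yes, this is normal, and no adjustment is needed. You are watching the step called blueing. The aluminium and dye complex in haematoxylin is reddish purple in the acidic staining solution, and turns blue as tap water washes out the acid and raises the pH.

The difference between sinks most likely reflects water alkalinity, temperature or flow. Both finish within the five-minute rinse, and your crisp nuclei, unchanged DAB and correct controls show that the protocol works in both buildings. Once blueing is complete, an extra few minutes in the water makes no practical difference for a teaching set.

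Carry on with the five-minute rinse at either sink. If students will be doing the staining, it is worth telling them to expect the colour change, as it is a handy visible sign that the rinse has done its job.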